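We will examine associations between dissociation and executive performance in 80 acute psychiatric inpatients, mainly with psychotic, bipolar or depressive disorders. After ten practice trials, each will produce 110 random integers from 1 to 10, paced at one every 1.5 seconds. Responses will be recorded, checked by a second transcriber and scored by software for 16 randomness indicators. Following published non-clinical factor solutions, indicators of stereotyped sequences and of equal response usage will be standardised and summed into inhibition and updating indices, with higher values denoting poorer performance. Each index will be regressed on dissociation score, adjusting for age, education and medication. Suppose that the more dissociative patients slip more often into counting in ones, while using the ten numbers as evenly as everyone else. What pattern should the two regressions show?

Random generation requires suppressing the overlearned counting sequence and tracking which numbers have recently been used. Sequence indicators depend on the order of responses, whereas usage indicators depend mainly on how often each number appears. These can vary separately, since someone repeatedly counting from 1 to 10 would be maximally stereotyped yet use every number equally.

The indicators might cluster differently in acutely ill patients than in healthy samples. To alter the predicted pattern, however, counting would have to stop raising the sequence scores or substantially shift the usage scores. Both follow arithmetically from the responses, and each index has fixed components. More steps of one raise adjacency and related measures in any population, while equally even usage leaves the usage measures essentially unchanged.

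We therefore expect a positive adjusted coefficient for dissociation on the inhibition index and a coefficient near zero on the updating index. This will be read as an association between dissociation and poorer inhibition of habitual responses, with no detectable association with updating.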